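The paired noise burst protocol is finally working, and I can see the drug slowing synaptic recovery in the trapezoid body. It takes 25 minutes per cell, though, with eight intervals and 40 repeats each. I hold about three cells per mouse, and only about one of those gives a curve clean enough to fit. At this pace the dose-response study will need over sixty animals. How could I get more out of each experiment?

I'd replace the pairs with a continuous train of bursts at irregular intervals. You currently get one recovery measurement every 4.7 seconds, whereas in a train every burst contributes.

Try five minutes of gaps drawn log-uniformly from about 20 ms to 2 s, giving roughly 600 short bursts. Add a few gaps of at least three times the slowest time constant on drug to anchor the plateau. Fit a depletion and recovery model to individual responses using their preceding history, including spontaneous spikes, which also depress the synapse. Check it against the paired protocol in a few cells.

See whether your unfittable cells have high spontaneous rates. Such cells are probably already depressed, leaving little recovery to fit. If so, prioritise cells below about 20 Hz before dosing. If those are scarce, pilot young adult C57BL/6J mice, whose cells tend to be quieter than those of 129S2 × C57BL/6J hybrids.

Then analyse all cells in one nonlinear mixed model, with cells nested within mice. Noisy but stable recordings can then contribute, provided they show some depression.

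If the drug acts quickly, use the time saved to record baseline and two or three cumulative doses in one cell, with vehicle time controls. That probably saves the most animals. If it is slow, compare several cells before and after dosing in each mouse.

Should you need to keep pairs, four intervals (the shortest, two around the time constant and one long) with 20 interleaved repeats take about six minutes. Subsample your existing data to see whether the effect survives and to re-estimate animal numbers.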